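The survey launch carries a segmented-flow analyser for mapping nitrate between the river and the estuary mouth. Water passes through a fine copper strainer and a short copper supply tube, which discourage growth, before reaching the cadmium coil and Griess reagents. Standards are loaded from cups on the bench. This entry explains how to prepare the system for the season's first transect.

The samples touch copper upstream. In estuarine water this can erase a fifth to most of the signal, apparently because Cu(I) destroys the dye's diazonium precursor.

1. Fit a plastic strainer and tubing to remove the source, and service them regularly.
2. Before retaining any copper, run fresh water of several site salinities through both versions at normal contact times. Clean standards lack the thiols thought to stabilise Cu(I).
3. Calculate percentage bias as 100 × (copper/plastic − 1). Reject parts causing losses beyond replicate scatter, because salinity dependence defeats a fixed correction.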